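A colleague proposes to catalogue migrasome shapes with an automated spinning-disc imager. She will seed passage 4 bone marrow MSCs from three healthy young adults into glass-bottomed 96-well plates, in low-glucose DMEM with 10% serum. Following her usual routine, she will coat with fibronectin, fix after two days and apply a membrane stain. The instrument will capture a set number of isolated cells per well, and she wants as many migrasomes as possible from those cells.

The coating is the main thing to change. With the number of imaged cells fixed, the catalogue grows only if each cell carries more migrasomes. At 24 hours these MSCs carry more on poly-L-lysine than on fibronectin, and switching to laminins, collagen IV or uncoated glass would not match it. Her plates have glass bottoms, and her donors, passage and medium all fit the conditions in which this holds.

The two-day wait should also go. On fibronectin, the count per cell falls between the first and third days as detached migrasomes become more numerous.

The revised plan has five steps.

1. Coat wells with poly-L-lysine at 5 µg/cm², calculating from the manufacturer's well area. A 0.32 cm² well needs 1.6 µg.
2. On the first plate, coat some wells with fibronectin at 5 µg/cm² and seed them from the same suspensions.
3. Fix at about 24 hours and stain with fluorescent wheat germ agglutinin.
4. Check that the software picks out swellings along retraction fibres, at branches and at tips. Confirm them by TSPAN4 staining, with the fibronectin wells as positive controls.
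5. Count lectin-stained migrasomes on no fewer than 50 cells per coating, and repeat on an independently cultured batch.

Is the change certain to work for her? No. The advantage is real for cells of this kind, but that does not guarantee it in her particular cultures, and 24 hours may not be the very best time on poly-L-lysine. The fibronectin wells will tell her whether she has gained anything, at the cost of part of a plate.

Her catalogue needs no migration trails, chemoattraction assays or uptake assays, which would be reasons to retain fibronectin. She should proceed with poly-L-lysine and a 24-hour fixation, and restore her old coating only if the paired counts show no improvement.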